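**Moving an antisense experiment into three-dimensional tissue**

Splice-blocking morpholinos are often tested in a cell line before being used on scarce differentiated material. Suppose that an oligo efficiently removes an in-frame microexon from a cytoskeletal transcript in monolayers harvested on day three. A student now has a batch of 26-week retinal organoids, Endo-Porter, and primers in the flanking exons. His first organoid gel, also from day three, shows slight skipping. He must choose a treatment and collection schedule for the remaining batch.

The monolayer calendar transfers poorly. Skipping in dividing cells generally crests within a week, while in mature organoids it can increase throughout the first month. Slow entry and the persistence of a stable oligo in nondividing cells may explain this, although that is untested.

After ranking candidate oligos, select a concentration by lactate dehydrogenase release, beginning near 10 µM. Forcing a quick response with 25 µM or more risks injuring the tissue. Divide the batch between one treatment and weekly treatments, give parallel cultures a control oligo, and note all medium changes. Collect treated and control organoids together each week for at least four weeks, and calculate:

Percent skipping = 100 × skipped / (skipped + full-length).

Reasonable planning values at four weeks are one third for a single treatment and somewhat over half for repeated ones. When the yield disappoints, lengthen or repeat treatment before increasing concentration.

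Evidence for this pattern is limited, so verify it with the weekly series. It may fail with other chemistries, other delivery methods, or products subject to nonsense-mediated decay.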